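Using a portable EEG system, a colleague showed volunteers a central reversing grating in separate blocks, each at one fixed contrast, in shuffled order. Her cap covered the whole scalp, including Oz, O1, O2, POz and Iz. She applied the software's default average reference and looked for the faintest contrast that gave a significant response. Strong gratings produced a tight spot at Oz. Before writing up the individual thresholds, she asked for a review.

The default may hide faint responses, because it barely touches background activity shared across the back of the head. She should repair bad channels and rereference to (Oz + O1 + O2 + POz + Iz) / 5. At Oz this approximates a Laplacian, which can cancel proportionally more noise than response. Amplitudes will drop, yet z-scores can rise and thresholds can become more repeatable. She should read one electrode, since those five now sum to zero, and confirm the benefit by comparing z-scores and split-half threshold agreement under both references.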